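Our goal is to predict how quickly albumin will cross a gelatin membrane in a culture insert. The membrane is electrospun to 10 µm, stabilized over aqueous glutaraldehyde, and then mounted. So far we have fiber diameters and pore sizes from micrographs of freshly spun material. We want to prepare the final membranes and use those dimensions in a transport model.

Those dimensions arise from dry fibers, but albumin meets fibers that humid crosslinking vapor may have fused. Preserving the geometry therefore calls for something that takes up moisture and later disappears.

Spin the gelatin onto 175 µm of polyvinylpyrrolidone fibers. In a fume hood, enclose both over 25% glutaraldehyde for 90 minutes. The backing becomes a film while the gelatin keeps its diameter. Mount dry, dissolve the backing by immersion, quench with glycine, and wash. Because the moisture explanation is inferred, compare against unbacked gelatin, and remeasure finished membranes before modeling.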